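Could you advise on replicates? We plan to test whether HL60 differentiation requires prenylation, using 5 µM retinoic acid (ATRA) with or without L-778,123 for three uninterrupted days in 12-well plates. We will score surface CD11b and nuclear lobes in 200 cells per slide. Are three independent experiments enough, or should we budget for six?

Consider first whether your treatment can touch the readouts themselves, since any such bias recurs in every replicate. Enzymologists meet this when indomethacin dims the fluorescence used to measure its potency, and must measure the reaction product instead.

Your interference is biological. Continuous L-778,123 lowers surface CD11b, probably through disturbed trafficking, and prevents lobulation even while differentiation proceeds. Six experiments would only make a false block more convincing.

Start with three, and spend the savings on Day 3 RT-qPCR for ITGAM, ITGB2 and JAML, adding untreated and compound-only controls. Let those transcripts decide, judging partial effects against variation between experiments. For confirmation, wash both agents from duplicate ATRA arms at 24 hours. Surface markers and respiratory burst should then appear, although inhibitor-treated nuclei stay round.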